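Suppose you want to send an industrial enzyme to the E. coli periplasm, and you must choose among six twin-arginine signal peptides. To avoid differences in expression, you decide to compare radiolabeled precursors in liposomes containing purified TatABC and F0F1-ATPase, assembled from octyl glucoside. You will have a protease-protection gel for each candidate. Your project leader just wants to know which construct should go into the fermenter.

Before you can rank anything, your vesicles must transport, and these would make every candidate look dead. Don't blame the detergent. They lack MPIase, a glycolipid thought to gather precursors at the membrane, and crude extract won't supply enough either. So you fuse in liposomes carrying purified MPIase and diacylglycerol, using freeze-thaw and sonication, until each is about five percent of final phospholipid.

Now rank by protected protein over input, and count the uncleaved band, because transported protein may retain its signal. Only two substrates support this approach, so confirm your winner in cells.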